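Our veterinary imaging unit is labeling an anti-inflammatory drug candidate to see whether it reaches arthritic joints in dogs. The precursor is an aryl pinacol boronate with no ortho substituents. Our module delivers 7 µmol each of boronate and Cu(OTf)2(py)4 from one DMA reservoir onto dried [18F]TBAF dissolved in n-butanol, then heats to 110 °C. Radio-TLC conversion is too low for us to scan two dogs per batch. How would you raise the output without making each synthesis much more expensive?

Conversion in this chemistry depends on which reagent the copper meets first. Giving it time with fluoride alone can nearly double conversion when precursor is limited, possibly through a copper–fluoride intermediate. Your shared reservoir prevents that, and loading it with more boronate would raise costs while leaving the sequence unchanged.

Split the reagents between two reservoirs, with the copper in 100 µL DMA and the boronate in 300 µL DMA. Keep 7 µmol of each, and use 200 µL n-butanol for the fluoride. Program the module to **deliver the copper, stir for 5 minutes at room temperature, and only afterward deliver the boronate**. Make sure the reactor has cooled after drying. Finish with 10–15 minutes at 110 °C, cooling, and a 1 mL water quench.

The pause costs about 3% of your activity through decay. Its benefit rests on little evidence, so run both programs in replicate before revisiting the loading. Before imaging, confirm identity by HPLC co-injection and use an authentic standard to check separation from the protodeboronated arene, which could compete for your target.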